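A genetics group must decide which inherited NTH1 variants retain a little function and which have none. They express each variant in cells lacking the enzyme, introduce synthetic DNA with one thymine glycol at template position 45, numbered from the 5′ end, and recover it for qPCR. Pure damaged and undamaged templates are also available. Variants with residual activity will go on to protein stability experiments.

**1. Why might ordinary primer placement obscure weak variants?**

Polymerase sometimes copies through thymine glycol, so a primer stopping early produces background that can swamp slight repair.

**2. What should the group use?**

They need non-proofreading Taq and a primer that places A opposite 45 and ends opposite 44, one nucleotide past the lesion. Damage then costs approximately five to six cycles, versus about one with proofreading.

**3. Is that endpoint certain to be best?**

No, its support comes from a single sequence context. They should screen ends opposite 46 through 43 on the pure templates, seeking maximum separation with efficient undamaged amplification.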